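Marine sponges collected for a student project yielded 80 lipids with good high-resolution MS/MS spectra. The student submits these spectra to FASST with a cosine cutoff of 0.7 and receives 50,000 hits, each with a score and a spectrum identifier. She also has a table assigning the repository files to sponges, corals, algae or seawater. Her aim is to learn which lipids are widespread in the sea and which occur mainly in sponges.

Question 1. What would an immediate tally get wrong?

It could make rare lipids look widespread. The search scores simplified spectra, probably concealing peaks that contradict a match. When a few common fragments dominate, counts may be as much as roughly tenfold too high. Evidence for that size is limited, so she must measure her own loss.

Question 2. What must she do before counting?

She must retrieve and rescore the original spectrum of every hit, leaving out those unavailable. She pairs unfiltered peaks one-to-one within 0.02 Da and calculates Σ(aᵢbᵢ)/√(Σa² × Σb²), where a and b are query and hit intensities scaled alike. Only pairs enter the numerator, but all peaks enter the denominator, so unexplained fragments lower the score. She starts by requiring a cosine above 0.7 and three or more matched ions.

Question 3. Could she inspect a few mirror plots and discount the totals instead?

No. Inspection leaves the unseen errors in place, and losses may differ among lipids. She should record survival for each query, then count the remaining putative matches by source.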